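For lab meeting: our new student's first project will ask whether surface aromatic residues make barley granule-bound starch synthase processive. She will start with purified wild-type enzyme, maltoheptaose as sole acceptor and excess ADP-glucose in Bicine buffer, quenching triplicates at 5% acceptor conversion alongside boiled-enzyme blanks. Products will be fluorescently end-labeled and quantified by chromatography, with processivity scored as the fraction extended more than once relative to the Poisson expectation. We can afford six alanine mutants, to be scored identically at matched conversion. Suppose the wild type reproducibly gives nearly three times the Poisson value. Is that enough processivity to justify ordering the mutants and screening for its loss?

Let's first put a size on the signal. At 5% conversion, the Poisson mean is about 0.05 additions per acceptor, so roughly 2.5% of extended chains should have gained more than one glucose. Three times that is about 7.5%. If all the excess is processivity, the enzyme stays for another addition only about one time in twenty, which leaves our mutants little to lose.

We can set aside donor exhaustion because ADP-glucose is in excess. Boiled blanks reveal longer oligosaccharides contaminating the acceptor, and end-labeling gives one fluorophore per chain, so longer products are not inherently brighter. Reproducibility makes noise an unlikely explanation.

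Our Poisson reference, though, assumes that every chain remains an equally good acceptor. The first addition turns maltoheptaose into maltooctaose, which may bind or react differently. If the enzyme releases every product but uses maltooctaose r times as efficiently, the multiply extended fraction is approximately r times 2.5%. A threefold preference reproduces our whole result with no processivity. We do not know that one extra glucose gives that much, but it requires only about 0.65 kcal/mol, well within reach of one additional sugar contact.

Would the mutants settle it? Surface aromatics commonly stack against sugars, so replacing one could flatten the length preference and lower our score exactly as lost processivity would. Matching conversion corrects for overall activity but leaves that ambiguity intact.

We can separate the explanations using wild type alone. Repeat encounters vanish as conversion approaches zero, whereas additions within one encounter persist. At 1% conversion, we would expect about 1.5% multiply extended products from acceptor preference, against about 5.5% from processivity.

The threefold excess alone does not justify the order, because we risk spending all six mutants mapping acceptor preference. We should have her run wild type from about 0.5% to 5% conversion, and order them only if the multiply extended fraction extrapolates to an intercept clearly above zero.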